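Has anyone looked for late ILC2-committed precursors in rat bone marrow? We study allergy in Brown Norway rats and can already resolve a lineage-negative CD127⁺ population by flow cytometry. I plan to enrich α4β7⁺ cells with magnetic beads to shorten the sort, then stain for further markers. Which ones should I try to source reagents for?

**Best answer:** Skip the α4β7 beads, because your targets could end up in the flow-through. In mouse marrow, this integrin wanes as IL17RB emerges, whereas IL18Rα lasts through commitment and declines only after ST2 is acquired. The mouse definition is therefore Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺, with no α4β7 selection. Seek reagents for those markers and enrich by lineage depletion instead. For rats, this phenotype is only a hypothesis. Validate the antibodies, record α4β7 on your candidates, and test whether they produce ILC2s in culture.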